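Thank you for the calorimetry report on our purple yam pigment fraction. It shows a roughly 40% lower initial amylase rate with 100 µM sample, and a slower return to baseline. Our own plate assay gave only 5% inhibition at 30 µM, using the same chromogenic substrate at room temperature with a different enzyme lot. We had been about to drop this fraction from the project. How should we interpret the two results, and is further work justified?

Keep the fraction for one more experiment, because your plate may be underestimating inhibition. Some anthocyanin preparations, notably from black carrot, can inflate the chloronitrophenol signal at 405 nm enough to hide modest inhibition despite enzyme-free blanks. Calorimetry measures heat and avoids this. The effect may not extend to yam, so it needs checking.

Dose matters too. For simple inhibition, 40% at 100 µM predicts about 17% at 30 µM. Your 5% is lower, but plate scatter, a steeper dose response or differences in temperature and enzyme lot could also cover that gap.

The slower return to baseline fits inhibition, since a slower enzyme takes longer to consume its substrate. Similar total heat in the sample and control runs would support that reading, although it would not establish the mechanism.

Run a plate series at 10, 30 and 50 µM in triplicate (above that, pigment absorbance can swamp the signal), matching the calorimetry buffer, temperature, substrate concentration and preincubation. Use both enzyme lots if possible, with acarbose and matched solvent controls. Read initial slopes and subtract enzyme-free blanks at each concentration, because pigment absorbance can drift near neutral pH. Prepare dilutions fresh and check the pH at the highest dose. Compare product standard curves with and without the fraction, and have the calorimetry repeated at 30 µM.

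If the methods now agree, or only calorimetry shows inhibition, you probably have a modest inhibitor with an IC50 perhaps near 150 µM, worth confirming on starch if that potency is useful to you. If in doubt, measure product formation by HPLC, which separates it from the pigment. I would drop the fraction if that is negative at 100 µM, or if you need strong activity at 30 µM.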